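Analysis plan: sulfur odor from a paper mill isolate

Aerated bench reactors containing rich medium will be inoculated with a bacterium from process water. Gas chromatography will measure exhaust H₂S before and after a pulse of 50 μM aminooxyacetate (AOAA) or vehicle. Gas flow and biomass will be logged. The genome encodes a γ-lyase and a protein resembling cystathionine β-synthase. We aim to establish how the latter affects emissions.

We will calculate emission as H₂S concentration × gas flow/biomass and compare changes against vehicle in both directions. Emission reflects production minus consumption, so testing only for decreases could miss the effect.

We will first check whether the candidate is annotated as CysK, a sulfide-consuming cysteine synthase. If so, we predict that AOAA will raise emissions despite the rich medium. A matching rise after gene deletion, reversed by complementation, will indicate a sink. Because this mechanism is inferred from one species, we will also pulse the mutant, expecting little further increase.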